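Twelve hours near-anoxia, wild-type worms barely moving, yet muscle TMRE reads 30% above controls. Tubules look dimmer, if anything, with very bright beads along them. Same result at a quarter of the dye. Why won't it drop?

My best bet is that it has dropped in the tubules, and the beads are pulling your average up. Severe hypoxia produces mitochondrial protein aggregates in worm muscle, even in wild types, and TMRE stains them as bright puncta. Intensity thresholds and maximum projections make this worse by favoring beads over dim tubules. Getting the same result at a quarter of the dye argues against quenching, so I wouldn't dilute further.

Start with your existing images, using unsaturated, background-subtracted single slices. Outline mitochondria generously to keep dim tubules. Detect beads by size, roundness and local contrast, with identical settings for both groups, expand them by about one resolution width, and exclude them. Take the median of the remaining pixels per worm, normalized to same-day controls, which should lose little area. Compare results with and without exclusion to see how much the beads explain.

Some beads may instead be swollen or fragmented mitochondria, which an aggregate reporter strain would help distinguish. A muscle mitochondrial GFP marker will give you an independent mask, though GFP is sensitive to the acidification that anoxia causes. Image hypoxic and control worms before and after FCCP, starting around 10 to 50 µM and increasing until control tubules go dark. Whether aggregate staining depends on potential is unknown, so note whether beads fade, but exclude them either way. Include unstained hypoxic worms to measure background and exclude autofluorescence.

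If the tubules alone still show no drop, consider reoxygenation. Mitochondria can repolarize within minutes of reaching air, well before the worms move normally. Load the dye before hypoxia, seal the mount inside the chamber, and compare that with 5, 15 and 60 minutes in air. Immobility alone doesn't demonstrate depolarization, since anoxic worms enter a reversible suspended animation. Avoid azide for mounting, and keep loading times matched, because hypoxia also changes feeding and dye clearance.

For the next run, I'd report the FCCP-sensitive tubule signal, beads per field and the fraction of mitochondrial area in beads separately, with each worm as one observation. If TMRE remains ambiguous, use morphology and survival after 24 hours of recovery as your injury readouts.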